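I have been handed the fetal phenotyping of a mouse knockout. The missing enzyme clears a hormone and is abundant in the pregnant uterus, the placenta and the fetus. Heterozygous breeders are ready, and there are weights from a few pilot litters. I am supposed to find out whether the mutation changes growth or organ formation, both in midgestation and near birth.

What will count as normal? My instinct is to use wild-type littermates, but their mother is missing a copy of this enzyme's gene, and nearby placentas may lack it entirely. If hormone exposure delays everyone, I could see identical siblings and wrongly report nothing.

So I need wild-type pairs mated during the same weeks as the heterozygotes, for each collection age. I'll draw them from our colony and match age and parity. The pilot variance between litters will tell me how many dams to use.

That gives me four groups, and I must never merge the two wild-type ones. Nulls against wild-type littermates will show what fetal genotype does. Those littermates against offspring of wild-type pairs will show what the cross does. The sum is my full phenotype.

I'll model each age on its own, including cross, genotype, sex, litter size and a random litter term. I'll score defects blind and plot them against weight to look for delay.

The precedent is only one gene on one background, so I'll let my two baselines show whether this line has a shared effect.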